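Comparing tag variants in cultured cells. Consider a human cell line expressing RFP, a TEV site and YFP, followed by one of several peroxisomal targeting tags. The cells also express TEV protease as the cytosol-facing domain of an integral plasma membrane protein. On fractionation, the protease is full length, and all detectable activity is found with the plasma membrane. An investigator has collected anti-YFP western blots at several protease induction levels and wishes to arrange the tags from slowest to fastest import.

The fraction of reporter left intact is a suitable measure here. It depends on cleavage stopping once the reporter enters the organelle, so first ask whether the enzyme can follow. Peroxisomes take up folded proteins and their partners, and a soluble protease can probably ride in on its substrate. When that happens, blots undercount import, and the ranking must come from imaging RFP location. In these cells, the protease is embedded in the plasma membrane, with no detectable soluble form. It cannot travel into the peroxisomal matrix, so imported reporter is protected.

The standard procedure therefore applies.

1. Grow the lines under identical conditions and verify that protease abundance matches at each induction level. A line with less enzyme would otherwise appear to import faster.
2. Lyse the cells directly in hot SDS buffer. Gentle lysis would let active protease meet reporter released from the organelles.
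3. Run controls without protease, which should contain essentially only intact reporter. Check that their fluorescence is punctate, since a cytosolic pool indicates incomplete or saturated import.
4. Run an untagged reporter with protease. It should be almost fully cleaved, establishing that the anchored enzyme can clear the cytosolic pool.
5. Subtract background from unsaturated bands and calculate I/(I + C), where I is the intact signal and C is the cleaved YFP signal. Use a dilution series to confirm that both respond linearly.
6. Select one induction level that passes the controls and leaves both bands measurable. Compare the tags at that level across independent cultures.

A larger intact fraction means that more reporter reached the peroxisome before meeting the protease, and thus indicates faster import. No correction for organelle volume is needed, because a whole-cell blot already measures amounts. The values are relative to the chosen protease level and should be reported together with it.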